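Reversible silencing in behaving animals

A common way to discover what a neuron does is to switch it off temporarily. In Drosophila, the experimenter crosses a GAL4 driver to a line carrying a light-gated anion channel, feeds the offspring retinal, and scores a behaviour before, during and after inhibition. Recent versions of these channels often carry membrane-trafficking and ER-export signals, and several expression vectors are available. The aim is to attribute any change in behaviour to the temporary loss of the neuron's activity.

Such data arise from neurons that have carried the channel for days before the lamp is switched on. The first measurement therefore reflects any burden the protein imposes. Trafficking signals increase surface delivery and lower the expression required, so pairing them with the strongest vector can overshoot. With trafficking-enhanced Aion in larval nociceptive interneurons, 20×UAS can impair responses in darkness, whereas 5×UAS is enough for inhibition. An impaired baseline leaves less to suppress and no normal state to recover.

Begin with a 5×UAS vector, such as pUAST-attB at attP2, and omit boosters such as Syn21 as a precaution. Before applying activating light, compare dark-reared, retinal-fed animals with parental and no-retinal controls. If they differ, exclude light leaks and reduce expression, however convincing the light response. Increase expression only when a normal baseline accompanies inadequate silencing.

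The mechanism is unknown, and the evidence covers one opsin in one circuit. Weak drivers or other cells may need more expression, which you can test by comparing both vectors at the same landing site.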